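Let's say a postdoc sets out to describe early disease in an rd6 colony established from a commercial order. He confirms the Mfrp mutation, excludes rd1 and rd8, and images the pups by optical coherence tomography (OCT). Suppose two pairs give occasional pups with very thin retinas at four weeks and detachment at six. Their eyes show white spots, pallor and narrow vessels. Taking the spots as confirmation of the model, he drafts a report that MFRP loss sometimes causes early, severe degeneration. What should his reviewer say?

Litters split this way when both parents carry a second recessive allele, and the one to check here is Pde6b rd10. Young carriers show no detachment, but about a quarter of the pups from two carriers are homozygous. At four weeks, expect those pups to have about a quarter of wild-type outer retinal thickness, compared with about three-quarters in their colony mates. By six weeks the retina is detached and the outer nuclear layer is gone.

Neither of his checks excludes this. The rd1 assay examines exon 7 and misses rd10 in exon 13. White spots still form in rd10 homozygotes, together with the pallor and narrow vessels he describes. The reviewer should ask for the following work.

1. Above all, Sanger sequence Pde6b exon 13 in every breeder and each severe pup. Read c.1678C>T on the coding strand, and retain only C/C breeders.
2. Where breeders are C/T or T/T, first try substituting mice that test C/C, or outcross and recover rd6 homozygotes without rd10. Reanalyze the existing images by genotype, since T/T animals inflate the apparent effect of MFRP loss.
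3. If the allele is present, test archived founder DNA and review the pedigrees. It could have come from the supplier or from local breeding.
4. If genotyping cannot be done, continue OCT at four and six weeks to find affected pups, and retire both of their parents. Imaging will not identify the carriers among the remaining mice.
5. If a severe pup is not T/T, test other known alleles. Whole-genome sequencing of affected and unaffected relatives at roughly 30-fold coverage is a workable follow-up. Filter for recessive and dominant variants, prioritize coding changes, and confirm that the candidate tracks with disease in additional mice.

He should hold the draft until the genotypes are in, then describe rd6 disease using offspring of breeders free of rd1, rd8 and rd10.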